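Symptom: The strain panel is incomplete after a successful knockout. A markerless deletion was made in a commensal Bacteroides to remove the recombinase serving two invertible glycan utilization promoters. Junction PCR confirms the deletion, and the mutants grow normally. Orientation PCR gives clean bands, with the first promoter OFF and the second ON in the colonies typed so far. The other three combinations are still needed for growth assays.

Likely cause: Each mutant kept the orientations it had when the enzyme disappeared. Wild-type cultures can strongly favor one state, and descendants of a single integrant may vary even less, so further picking mostly returns duplicates.

Remedy: Let one of these mutants switch again for a while. Introduce the recombinase gene, with a working promoter, on a replicating shuttle plasmid. An integrating vector is unsuitable because the gene has to leave afterward. Expression from a plasmid can even out the orientations, bringing rare states within reach.

Maintain selection until PCR shows plenty of ON and OFF at both loci. Then subculture several lines without drug, plate, and patch to find sensitive colonies. Genotype these, allowing about 30 for a 95% chance of catching a state present at 10%. Restreak, verify that plasmid and recombinase gene are gone, and confirm that the orientations hold through passage.

If the problem persists: Bias removal is documented for only one enzyme in one species, so compare your bands with wild type. Extend growth or adjust expression, and build any state that stays missing by allelic exchange.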